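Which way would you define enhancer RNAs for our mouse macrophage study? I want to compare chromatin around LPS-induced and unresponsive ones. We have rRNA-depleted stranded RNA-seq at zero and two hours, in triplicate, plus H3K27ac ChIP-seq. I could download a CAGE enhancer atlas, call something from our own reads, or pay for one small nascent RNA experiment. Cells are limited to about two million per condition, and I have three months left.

I would define enhancers from your H3K27ac peaks and measure their eRNAs in your own RNA-seq. That uses no more cells and reflects your LPS response.

Merge peaks across available conditions, then exclude those within about 2 kb of a promoter, inside genes or within 10 kb downstream of expressed genes, where readthrough mimics eRNA. Centre them on public macrophage ATAC-seq or PU.1 summits, and count both strands within about 1 kb either side. Keep loci with roughly ten reads in at least three samples, treating bidirectional signal as supporting evidence.

Run DESeq2 with size factors from genes. Call loci induced at more than twofold and FDR below 0.05, and unresponsive only when they are clearly expressed with a confidence interval within about 1.5-fold either way. Otherwise your unresponsive group will mostly be poorly measured loci. Match groups for baseline expression before comparing chromatin, and keep H3K27ac changes out of the classification to avoid circularity.

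The FANTOM5 CAGE atlas is useful for validation and centring, but may miss enhancers specific to your conditions. Nascent RNA is better if you need intragenic enhancers or precise start sites. Do the counting this week, and if you get fewer than a couple of hundred loci per group, try published macrophage LPS GRO-seq first. I would pay for PRO-seq only if a provider routinely handles two million cells and can deliver within six weeks.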